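An analyst studying urine naturally assumes that dividing by total solute concentration removes the effect of drinking. For a signal that does not dilute, it creates one: let solutes fall to a quarter, and the unchanged signal appears to quadruple. Any denominator that moves independently of its numerator can manufacture a result.

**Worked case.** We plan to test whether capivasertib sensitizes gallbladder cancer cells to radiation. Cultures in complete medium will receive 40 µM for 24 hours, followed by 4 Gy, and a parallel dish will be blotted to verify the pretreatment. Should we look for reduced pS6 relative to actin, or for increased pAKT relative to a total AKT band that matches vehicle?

The second option seems more direct, but it measures against the very thing being treated. If treatment erodes that base, the quotient grows regardless of what happens above it. Capivasertib corresponds to the drinking and total AKT to the solutes, because this regimen can lower AKT protein. Unchanged pAKT could therefore look increased, while the demand for matching AKT would exclude properly inhibited cultures.

Choose the first option. Require even actin and lower pS6/actin than in vehicle, and, since pS6 is an indirect readout, confirm with pPRAS40 or pGSK3β. A culture may pass with or without AKT loss. Before irradiating, use about three independent pilots to fix thresholds and establish which way pAKT/actin moves, with a rise the likeliest outcome.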